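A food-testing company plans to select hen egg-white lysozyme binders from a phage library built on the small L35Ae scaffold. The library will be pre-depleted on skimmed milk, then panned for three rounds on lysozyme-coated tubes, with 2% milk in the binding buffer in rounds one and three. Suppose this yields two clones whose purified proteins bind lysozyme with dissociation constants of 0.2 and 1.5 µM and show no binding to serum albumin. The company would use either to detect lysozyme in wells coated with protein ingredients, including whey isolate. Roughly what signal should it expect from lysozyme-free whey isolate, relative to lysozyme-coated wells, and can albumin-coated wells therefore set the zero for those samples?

A well coated with whey isolate will carry mostly β-lactoglobulin and α-lactalbumin, with only a little serum albumin. α-Lactalbumin catches my attention because it shares lysozyme's fold and over a third of its sequence. Failure to bind serum albumin argues against general stickiness, but tells me nothing about recognition of that relative.

So I need to follow a phage that binds both through the selection. Pre-depletion removes it only if it is captured, and a milk-coated surface is dominated by casein, probably presenting little α-lactalbumin. Milk in the binding buffer is a stronger obstacle, since 2% powder supplies roughly 10 to 20 µM α-lactalbumin. That should disadvantage tight cross-binders, which would be poured away in solution. But a weaker cross-binder remains partly free, exchanges quickly and can be retained by dense lysozyme through rebinding or multivalent display. Round two then lets survivors multiply without competition. The milk improves the odds of specificity without securing it.

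In the final assay, that surviving clone meets a surface where α-lactalbumin may be a fifth of the protein offered. With micromolar binder, as these affinities invite, even tenfold weaker binding could give appreciable occupancy. Washing would strip weak complexes preferentially, but the lysozyme complexes are hardly tight themselves, especially at 1.5 µM. The proteins' opposite net charges could help discrimination, depending on the epitope, which I don't know.

Any such signal would be missing from the albumin wells, survive the subtraction and be reported as egg lysozyme. Even a few percent of a pure lysozyme well would matter when looking for a minor contaminant.

I would plan for appreciable whey signal, on the order of a tenth of the lysozyme signal, though it could range from near background to comparable. α-Lactalbumin cross-reaction is an unproven but substantial risk for either clone. I am confident that albumin wells cannot be assumed to give the zero, so set it for each clone with matched, lysozyme-free whey isolate.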